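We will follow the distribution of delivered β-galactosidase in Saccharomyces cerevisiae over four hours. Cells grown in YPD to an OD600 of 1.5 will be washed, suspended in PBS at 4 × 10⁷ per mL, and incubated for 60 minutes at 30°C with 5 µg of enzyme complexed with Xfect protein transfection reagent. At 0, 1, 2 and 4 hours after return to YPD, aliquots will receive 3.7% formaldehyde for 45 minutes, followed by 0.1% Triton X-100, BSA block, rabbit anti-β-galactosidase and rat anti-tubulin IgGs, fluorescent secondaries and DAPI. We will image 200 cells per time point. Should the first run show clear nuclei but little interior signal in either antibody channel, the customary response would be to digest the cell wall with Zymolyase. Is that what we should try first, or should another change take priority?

Weak β-galactosidase staining alone could mean failed delivery, a real possibility when a reagent designed for mammalian cells is applied to walled yeast. It could also reflect degradation after uptake. Neither would explain missing tubulin, however, which is endogenous and should be visible whether or not any enzyme entered. Loss of both signals points to a step that the two stains share.

Overfixation is one candidate, but 3.7% formaldehyde for 45 minutes is ordinary for yeast microtubule staining. Faulty antibodies are possible, but two primaries from different species with separate secondaries are unlikely to fail together. Clear nuclei show that cells are present and in focus. They do not demonstrate antibody access, because DAPI is a small molecule, whereas an IgG is about 150 kDa.

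The wall accounts for the whole pattern. Triton permeabilizes membranes but leaves the glucan and mannoprotein layers intact, and no other step opens them. Cells harvested from YPD at an OD600 of 1.5 should still be readily digestible, without the marked resistance of stationary cultures.

Digestion might distort the experiment if performed on living cells, since it could change uptake. After fixation, delivery has ended and internal protein is crosslinked in place, so that objection largely disappears. Enzyme stuck to the wall may be removed, but it was never delivered to the interior. Changing the delivery conditions first would accomplish little, because any improvement would remain invisible while antibodies are excluded.

Zymolyase should therefore be tried first, in sorbitol buffer after fixation and before Triton, with the remaining conditions unchanged. Confidence is high that this is the right first change and that it will restore tubulin staining, at which point the β-galactosidase channel can show whether detectable delivery occurred.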